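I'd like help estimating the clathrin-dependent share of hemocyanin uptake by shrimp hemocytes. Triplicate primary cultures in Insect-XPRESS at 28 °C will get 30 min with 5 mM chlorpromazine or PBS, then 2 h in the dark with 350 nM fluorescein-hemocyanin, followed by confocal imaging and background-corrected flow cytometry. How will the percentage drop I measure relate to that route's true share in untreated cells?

Let's ask what the cytometer counts: fluorescein associated with whatever particles fall in our gate. For a drop to measure the clathrin share, the treated hemocytes must remain intact, with their other uptake routes working.

Now we look at the dose. Chlorpromazine is normally used against clathrin at roughly 10 to 50 μM, and toxicity often appears toward 100 μM. Our 5 mM is at least a hundred times the usual dose. This is a cationic amphiphile that partitions into membranes, and at millimolar levels it acts like a detergent. Medium binding or precipitation would have to remove about 99% of it to bring us into the selective range, which we cannot expect. Within 30 minutes, most hemocytes will probably be permeabilized or lysed, and washing will not restore them.

What would we see if clathrin carried no hemocyanin at all? We could still see a large drop, because dead cells stop every form of active uptake. Alternatively, labeled protein could stick to or enter damaged cells, where fluorescein also escapes the dimming it suffers in acidic endosomes. That could shrink or even reverse the drop. Subtracting autofluorescence fixes neither effect, and gating on a few survivors gives us an unrepresentative population.

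So the measured percentage will have no dependable relation to the true share. Most likely we will see a large drop that overstates it, alongside cell loss and altered scatter. We should first check whether 5 μM was intended, then titrate roughly 5 to 50 μM with a viability dye and cell counts over the full exposure. We want a dose that blocks a clathrin cargo while sparing fluid-phase uptake, with a 4 °C control for surface binding. Even then, we should treat the result as chlorpromazine-sensitive uptake until an independent method, such as clathrin knockdown, agrees.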